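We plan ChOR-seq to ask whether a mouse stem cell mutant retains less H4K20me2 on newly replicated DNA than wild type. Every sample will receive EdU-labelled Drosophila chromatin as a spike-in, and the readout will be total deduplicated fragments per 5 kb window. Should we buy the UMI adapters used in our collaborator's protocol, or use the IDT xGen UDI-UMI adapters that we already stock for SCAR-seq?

The common worry is that normalisation will hide a global loss, but your spike-in covers that. Changing adapters also raises the question of which strand gets read, since an analysis that assigns reads to strands can be silently reversed. In SCAR-seq, xGen UDI-UMI adapters are reported to give the nascent strand's complement, by an unknown mechanism, so leading and lagging trade places unless the score becomes (R − F)/(R + F).

For that to happen, there must be separate forward and reverse counts to exchange. You have only a total per window. A fragment and its complement map to the same coordinates, so each adds one to the same bin.

Use the xGen adapters that you already have for both genotypes, and save the purchase. Deduplicate, scale to the spike-in and compare the totals as usual.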